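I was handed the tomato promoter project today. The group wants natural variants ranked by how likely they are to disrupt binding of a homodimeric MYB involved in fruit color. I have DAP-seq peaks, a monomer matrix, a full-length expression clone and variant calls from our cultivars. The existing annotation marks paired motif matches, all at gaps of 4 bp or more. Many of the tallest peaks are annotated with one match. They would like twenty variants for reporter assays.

Those tall peaks with one match catch my eye. Some could hold tight dimers. At gaps of about 0–1 bp, one half-site can stop resembling the monomer motif, and allowing a mismatch is unlikely to recover it. If that happens here, I would score damaging variants in that half as harmless flanking changes, perhaps across the commonest class of dimeric site. Drastic cases are thinly documented and paralogs can differ, so I have to test this protein.

I will first recount consensus pairs by orientation and gap against a background preserving monomer abundance, leaving empty short or overlapping spacings unresolved.

The main job is to learn whole-site matrices with neither half forced to match the monomer. I will request high-throughput SELEX with long random inserts, using the full-length clone because truncation can shift spacing preferences. Each matrix will come from an enriched seed and its single-mismatch neighbors, with several allowed per arrangement. Ordinary discovery on my peaks would undersample such long motifs. Without SELEX, I could align and orient single matches and build matrices from subsets sharing enriched words at fixed flanking offsets. That route is untested, so I would reserve peaks for validation.

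Next I will scan at p = 0.00001 and divide hits in peaks by hits in shuffled peaks. For any altered half, I will change its informative bases in the matrix and rescan. I want a severalfold drop, since otherwise the normal half may explain the enrichment.

Then I will score bound and unbound windows by their best match and see whether each dimer improves the area under the precision–recall curve over monomers alone. A gain supports an altered motif, but I will keep enriched conventional ones regardless. I will inspect peaks with high dimer and low monomer scores, check any borrowed matrix against simulated sequences selected with a looser motif, and confirm dimers by gel shift against a single-site probe.

Only then will I rank variants by the score difference between alleles, using the monomer and all accepted dimer matrices.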